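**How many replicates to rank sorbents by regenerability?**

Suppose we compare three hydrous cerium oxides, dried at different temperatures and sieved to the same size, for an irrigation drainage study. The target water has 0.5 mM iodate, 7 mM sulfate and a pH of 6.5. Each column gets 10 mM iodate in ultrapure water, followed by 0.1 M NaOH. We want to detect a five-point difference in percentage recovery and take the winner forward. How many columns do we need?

**Best answer**

Unequal grain size often spoils these comparisons, but your sieving takes care of it.

Before calculating power, notice that the ranking will be made in a much stronger and simpler solution than the one you care about. The tightly held part of a load can be a product of those conditions, shrinking when the solute is scarcer and has rivals. Replication cannot remove that bias. Your oxides might differ mainly in a residue that never forms in the sulfate-rich drainage, so you could understate their recoveries and reject a good material with great statistical confidence.

Hydrous zirconium oxide gives grounds for suspicion. It holds back 12–20% of its iodate from alkali after concentrated pure loading, but usually almost none after more dilute loading with sulfate, which probably competes for the irreversible sites. The residue is thus no material constant, whether expressed as a fraction or per gram. Whether cerium oxide follows suit needs checking.

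Run a pilot with three fresh columns per oxide in the target water. Load until the effluent settles at the feed concentration, keeping negative terms in the uptake sum if iodate overshoots. Rinse briefly, strip until release is negligible, and calculate released over bound. Repeat for several cycles, analysing the first separately. Use the between-column scatter from this pilot to size the main comparison, and run that in the target water too.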